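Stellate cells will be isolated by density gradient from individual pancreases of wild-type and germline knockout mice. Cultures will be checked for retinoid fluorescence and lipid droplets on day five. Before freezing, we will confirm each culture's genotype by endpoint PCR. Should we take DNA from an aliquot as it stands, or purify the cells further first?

Comments: These cultures are named for traits that other cells can share. Such mouse preparations can be around one-third mesothelial, from the organ's covering, despite passing the usual checks. An expression study would therefore need Msln, Upk1b and GPM6A measured against the fibroblast markers SCA1 and Dpt, with SCA1 selection in any sort.

To mislead, however, the hidden cells must differ in the property measured. This knockout is germline, so mesothelial and stellate cells from one mouse carry the same alleles. Any mixture gives the same genotype, and further purification would only cost cells. Use the aliquot as it stands.

1. Extract DNA from each culture separately.
2. Run the PCR with wild-type, knockout and no-template controls.
3. Record the genotype on each vial and freeze.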